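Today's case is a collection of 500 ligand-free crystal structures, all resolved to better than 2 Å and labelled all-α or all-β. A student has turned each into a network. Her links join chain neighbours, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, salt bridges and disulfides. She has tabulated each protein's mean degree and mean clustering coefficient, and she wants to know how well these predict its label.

Before fitting anything to such averages, ask what counts as a link. Trouble arises when all Cα atoms within 7 to 8.5 Å are joined. At that reach, helices and sheets both form plenty of triangles, the classes overlap, and the averages get blamed. You would then need to scan shorter distances, looking closely around 5.5 Å.

Now look at her links. They already follow chemical interactions, and her hydrogen-bond limit sits comfortably inside the useful range of roughly 3.4 to 5.0 Å. She has no generous Cα radius to correct, so she can analyse the table as it stands.

She should set aside whole protein families, fit an ordinary logistic regression on the two averages in the remainder, and predict the reserved proteins. She then reports the fraction correct for each class separately. We would expect the helical proteins to lie higher on both axes. Her conclusion will apply to these two classes in good crystal structures, which is just what she asked about.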